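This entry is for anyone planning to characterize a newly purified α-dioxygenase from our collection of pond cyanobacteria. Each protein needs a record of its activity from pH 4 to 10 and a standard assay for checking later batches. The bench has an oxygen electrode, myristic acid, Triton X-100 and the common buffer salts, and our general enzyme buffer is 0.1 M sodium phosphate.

1. Prepare three separate buffers at 0.1 M: sodium acetate for pH 4–6, Tris–HCl for pH 7–9 and glycine–NaOH for pH 9–10. Leave phosphate and universal mixtures out of the profile. The purified cyanobacterial enzymes CalDOX and LepDOX are much slower in 0.1 M sodium phosphate than in acetate or Tris at equal pH. In Davies universal buffer they show activity only at pH 7, at about a tenth of the Tris rate, although suitable single buffers keep them near maximum from pH 6 to 9. This step matters most, because the wrong buffer can create a sharp optimum that normalizing will not remove.

2. Measure the pH of the complete reaction. Acetate at pH 6 and Tris at pH 7 buffer weakly, so the value on the bottle may not hold after additions.

3. Record initial oxygen consumption at 25 °C with 2 mM myristic acid and 1% (v/v) Triton X-100 throughout. Fixed conditions make the rates comparable. Protonated fatty acids are less soluble, so the curve describes the substrate as well as the protein. CalDOX and LepDOX have little activity at pH 4–5 even in acetate.

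4. Draw a separate series for each buffer, keeping both the Tris and glycine points at pH 9. A gap at the same measured pH is a buffer effect, and averaging would conceal it.

5. Assay the new protein side by side in our phosphate buffer and 0.1 M Tris–HCl, both at pH 7, with everything else identical. Phosphate sensitivity is not established for other homologues, and a clearly lower phosphate rate tells you that buffer choice affects this one.

6. Enter the buffer beside every rate in the record, so that later batches are compared under the same conditions. Set Tris–HCl at pH 7 as the default for those batch checks.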